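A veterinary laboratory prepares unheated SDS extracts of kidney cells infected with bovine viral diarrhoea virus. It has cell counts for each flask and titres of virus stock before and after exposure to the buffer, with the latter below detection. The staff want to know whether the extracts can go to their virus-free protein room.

A negative stock titration establishes a reduction of at least log10(control titre / detection limit), for free particles only.

An extract's survivors equal free virus times its surviving fraction, plus cell-associated virus times its own surviving fraction. Stock measurements never constrain that second fraction. Nor does denaturing power: on limited evidence, cell-associated hantavirus withstands unheated SDS better than mild NP-40.

Therefore, treat infected cells at the maximum load per volume, remove the detergent, culture for at least 7–9 days, and test supernatants by immunostained plaque assay. Release requires uniformly negative replicates, positive recovery and spike controls, and biosafety approval.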